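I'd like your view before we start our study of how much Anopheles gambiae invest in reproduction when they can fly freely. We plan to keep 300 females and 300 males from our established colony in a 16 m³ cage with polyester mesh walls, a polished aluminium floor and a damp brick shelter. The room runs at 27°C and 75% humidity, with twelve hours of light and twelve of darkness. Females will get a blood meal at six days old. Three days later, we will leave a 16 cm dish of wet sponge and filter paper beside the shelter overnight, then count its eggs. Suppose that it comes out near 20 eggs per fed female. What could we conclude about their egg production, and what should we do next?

Twenty eggs per fed female would look low, since we would ordinarily expect several dozen or more from a good blood meal. We might read that as a cost of flight, but our dish measures only the eggs laid in one place on one night.

Three days at 27°C is enough to mature eggs, and the humidity and light cycle are suitable. Poor mating in an unfamiliar large cage, or small blood meals, could lower the count, and we can't exclude either. Females could also simply hold their eggs past that night.

Then there is the floor. Gravid females find water partly by its reflections, and polished aluminium could resemble a water surface in dim light. Bare metal polarises light weakly and offers no moisture, so our wet dish may still win. However, the floor is vastly larger than a 16 cm dish, and these mosquitoes can drop eggs in flight. Eggs scattered there would dry out uncounted. The damp bricks beside the dish could draw off others. These are risks rather than established losses, but either could make normal production look poor.

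Dissecting females afterwards wouldn't settle it, because an empty female could have laid a small batch in the dish or a large one elsewhere. Counting before they lay avoids that ambiguity, along with the problem of egg retention.

So we could conclude only that we recovered about 20 eggs per fed female, a lower bound on production. Next we should repeat the run and count mature ovarian eggs in about 30 randomly chosen fed females roughly two days after feeding, before their first laying night. As a precaution, we should cover the floor with matt white paper and search it and the bricks for eggs. We can be moderately confident that production will exceed the dish count, though much less sure where the missing eggs go.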